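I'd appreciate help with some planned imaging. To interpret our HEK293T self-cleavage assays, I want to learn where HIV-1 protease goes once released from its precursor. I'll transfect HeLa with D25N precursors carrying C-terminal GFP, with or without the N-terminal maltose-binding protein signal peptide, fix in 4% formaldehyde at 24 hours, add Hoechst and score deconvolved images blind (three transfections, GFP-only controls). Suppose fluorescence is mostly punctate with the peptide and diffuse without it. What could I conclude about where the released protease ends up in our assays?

D25N removes the protease's catalytic aspartate, so these precursors cannot cut themselves. Your GFP signal will therefore come from uncleaved precursor, with the protease still joined to its upstream sequence. Puncta with the signal peptide and diffuse fluorescence without it would show that the peptide changes that precursor's distribution, perhaps through membrane association or aggregation.

Self-cleavage separates the protease from the very peptide responsible for that pattern. The freed enzyme might diffuse away, or remain trapped where it was made, and either would fit the same D25N images.

To follow it, use the active precursor in your HEK293T cells, separate cytosolic, membrane and insoluble fractions, and blot with an anti-protease antibody, distinguishing mature enzyme from precursor by size. Run D25N or inhibitor-treated cells alongside. Imaging an active GFP fusion would help only if processing were nearly complete and the tag stayed attached.

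From the planned images, you could conclude that the peptide redistributes the precursor in HeLa cells, but you could not say where the released protease ends up.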